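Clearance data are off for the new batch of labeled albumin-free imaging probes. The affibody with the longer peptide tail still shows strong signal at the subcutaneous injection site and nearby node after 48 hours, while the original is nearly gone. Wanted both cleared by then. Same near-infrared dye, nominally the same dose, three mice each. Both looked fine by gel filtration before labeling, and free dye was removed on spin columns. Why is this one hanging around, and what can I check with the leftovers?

My best bet is that the longer tail plus the dye makes the probe self-associate, leaving a depot that drains to the node and is taken up by macrophages. Near-infrared dyes can promote aggregation, and neither gel filtration before labeling nor a desalting column would have caught it. Overlabeling makes this more likely, especially if the tail adds reactive residues.

Next most likely is that the tail sticks to matrix or membranes, particularly if it is cationic or hydrophobic. Many of these dyes stay in cells after uptake, so the signal may outlast the protein. A higher injected dye dose is the third possibility.

I'd compare both leftovers in this order:

- Mix gently and take absorbance spectra to calculate concentration and dye per protein, correcting A280 for the dye. A stronger blue-shifted shoulder that disappears in SDS indicates dye stacking.
- Spin at about 16,000 g for 15 minutes and look for a colored pellet or lost absorbance.
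- Run gel filtration while following the dye. This is the most informative test, since early elution indicates aggregates and poor recovery suggests precipitation or stickiness.
- Repeat after a few hours at 37 °C in PBS at the injection concentration, since the depot may form only after dosing.
- Scan a nonreducing SDS gel for fluorescence to reveal covalent dimers and residual free dye, which spin columns can miss.

Also normalize each mouse to its own earliest unsaturated image. If the curves then overlap, the difference is dose or brightness. A signal that initially rises suggests that stacked dye is dequenching.

If you find aggregates, relabel at no more than one dye per protein, ideally at a single cysteine with a more hydrophilic dye, then collect the monomer by gel filtration and inject it more dilute. If it stays monomeric, shorten the tail or make it more neutral and hydrophilic. Should the tail be essential, intravenous dosing avoids the depot, though you should check liver uptake.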